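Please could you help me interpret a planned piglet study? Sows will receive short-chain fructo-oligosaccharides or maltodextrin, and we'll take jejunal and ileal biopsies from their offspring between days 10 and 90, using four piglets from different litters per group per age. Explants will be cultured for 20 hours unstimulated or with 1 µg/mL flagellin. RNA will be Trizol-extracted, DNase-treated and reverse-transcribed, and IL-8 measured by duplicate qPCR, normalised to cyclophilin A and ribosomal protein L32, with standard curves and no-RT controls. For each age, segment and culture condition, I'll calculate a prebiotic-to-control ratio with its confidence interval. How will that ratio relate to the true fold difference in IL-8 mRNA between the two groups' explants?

Your ratio compares explants of the same age, segment and culture condition, so the question is whether any measurement error follows the sow's diet. Differences in biopsy size, RNA yield and overall reverse transcription are largely removed by normalisation. Any consistent difference in how well the IL-8 and reference transcripts are copied appears in both groups and divides out, while your standard curves let you account for amplification efficiency.

What wouldn't cancel is a dietary effect on the references themselves, because the measured ratio is the true IL-8 fold difference divided by their fold difference. To create or hide a twofold effect, their geometric mean would have to shift twofold between groups. Age, weaning and culture may well move these genes, but you are comparing within those factors. A maternal prebiotic is unlikely to shift two housekeeping genes with different functions that far in the same direction, and their Cq values at equal RNA input would show it.

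I also considered deterioration over 20 hours, since intestinal explants lose some epithelium and induce IL-8 through injury alone. Both groups undergo the same handling, however, and I see no reason to expect substantially worse RNA degradation in one. IL-8 induced by culture is also really present in the explants, which are what you are asking about. It would matter more if you were extrapolating to the living gut.

Your ratio should therefore estimate the true fold difference in the explants' IL-8 mRNA without appreciable systematic inflation or compression. A true doubling should read as about 2, and no difference as about 1. Calculate it from efficiency-corrected values on the log scale and back-transform the interval. With four piglets per group, individual ratios may scatter widely, but they should centre on the right value.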